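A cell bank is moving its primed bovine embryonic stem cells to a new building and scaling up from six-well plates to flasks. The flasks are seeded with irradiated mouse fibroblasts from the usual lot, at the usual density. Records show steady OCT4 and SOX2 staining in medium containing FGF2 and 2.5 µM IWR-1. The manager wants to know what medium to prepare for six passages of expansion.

The usual approach is to carry the recipe over, and its flaw is that a supplement may be needed only because of surroundings that have since changed. Whether that matters here follows from how the staining comes about.

1. These cells lose OCT4 and SOX2 when WNT signaling is too strong.
2. IWR-1 restrains that signaling, so its benefit depends on a source of WNT activity.
3. Mouse feeders appear to be such a source, although this is inferred. Withdrawal on feeders costs both markers, whereas on vitronectin with FGF2 and Activin A they can persist for at least four passages unless WNT is deliberately activated.
4. Leaving feeders therefore calls for a retest, crossing IWR-1 withdrawal with the activator CHIR99021. Labs report mixed feeder-free outcomes, so check your own line if you make that move.

These flasks contain the same feeders at the same density, so the reason for the inhibitor still stands. Prepare the existing medium with 2.5 µM IWR-1, expand as usual, and do the routine marker staining before freezing.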